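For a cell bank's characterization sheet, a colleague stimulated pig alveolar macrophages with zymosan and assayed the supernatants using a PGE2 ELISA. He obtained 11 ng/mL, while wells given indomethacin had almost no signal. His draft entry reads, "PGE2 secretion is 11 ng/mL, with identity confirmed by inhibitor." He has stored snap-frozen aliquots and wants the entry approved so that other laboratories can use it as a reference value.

Indomethacin blocks cyclooxygenase, so it removes PGD2 and thromboxane along with PGE2. The lost signal therefore does not establish identity. ELISAs can overstate PGE2 from activated macrophages, probably by detecting such relatives. Evidence varies between laboratories, and pig cells need their own check.

For a reference value, he should submit aliquots for liquid chromatography with tandem mass spectrometry. The facility should add a known 2–3 ng of PGE2-d4 per mL before extraction to correct for losses. It must also verify with authentic standards that its C18 column resolves PGE2 from PGD2, which shares the monitored mass transition. The PGE2/PGE2-d4 area ratio, read against a concurrent standard curve and divided by the starting volume, gives the concentration for the sheet.

He can then divide each ELISA result by its paired mass spectrometry result. Values close to one support the kit for these cells and this stimulus only. Until then, the entry should say "11 ng/mL immunoreactive prostaglandins, a probable upper estimate of PGE2."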